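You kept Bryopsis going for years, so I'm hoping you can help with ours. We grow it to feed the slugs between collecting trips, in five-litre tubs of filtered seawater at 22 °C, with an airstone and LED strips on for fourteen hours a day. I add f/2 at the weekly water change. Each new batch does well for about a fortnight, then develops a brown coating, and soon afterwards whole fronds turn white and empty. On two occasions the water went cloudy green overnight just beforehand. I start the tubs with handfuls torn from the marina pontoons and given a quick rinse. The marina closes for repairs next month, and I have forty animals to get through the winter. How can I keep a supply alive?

Your best bet is cleaner starting material, kept cooler and fed less. The brown coat is probably diatoms, while green water followed by empty fronds suggests the Bryopsis is releasing gametes. A microscope will confirm both: look for golden cells in a scraping and green swimmers in the water.

1. Collect plenty now. Cut clean 2 to 3 cm tips, brush gently, rinse three times in sterile seawater, and let them heal overnight. Start with just a few grams per tub.
2. Aim for 16 to 18 °C and ten to twelve hours of dim light, around 30 µmol photons/m²/s, with gentle aeration.
3. Use quarter-strength f/2 without silicate, which feeds diatoms. If browning returns, try germanium dioxide at 0.5 to 1 mg/l in starter jars, then grow on without it before feeding.
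4. Move clean tips to scrubbed tubs weekly. Remove fronds whose side branches darken or empty, and change all the water immediately if it clouds.
5. Run at least four staggered tubs, plus backup jars somewhere cooler and dimmer, and feed the slugs separately.

Weigh what the forty eat in a week and check that growth exceeds it before the marina closes. Scout a second site too, and ask local reef aquarists, who often have Bryopsis to spare, provided it hasn't been chemically treated.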